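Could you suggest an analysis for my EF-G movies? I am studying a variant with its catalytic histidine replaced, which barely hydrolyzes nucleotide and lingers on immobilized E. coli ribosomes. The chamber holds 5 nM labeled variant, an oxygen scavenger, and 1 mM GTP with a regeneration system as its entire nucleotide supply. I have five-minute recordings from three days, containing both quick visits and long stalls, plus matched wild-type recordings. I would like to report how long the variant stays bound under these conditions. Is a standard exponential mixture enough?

Yes, provided it fits the distribution. Stalled EF-G needs a more elaborate design when the stall comes from a non-hydrolyzable analog mixed with GTP. In that case the bound factor seems to get free by exchanging the analog for GTP, so its dwell depends on how the two compete. Your chamber has GTP alone, and the defect is in the protein. Replacing one GTP with another would leave that defect in place, and you have no analog ratio to vary. I would proceed as follows.

1. Measure bleaching, since it is your likeliest source of a large error. Immobilize the labeled variant directly and image it with the same buffer, power and exposure. You want the dye to survive roughly ten times as long as a stall.

2. Extract dwells from variant and wild-type traces using identical detection rules. Exclude spots with more than one fluorophore. Keep events that outlast the recording and flag them as right-censored, because dropping them shortens the estimate.

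3. Fit each protein separately by maximum likelihood, allowing for the minimum detectable dwell. For two populations, the survival function is S(t) = f exp(−t/τslow) + (1−f)exp(−t/τfast), with f the slow fraction. Completed events contribute −dS/dt to the likelihood, and censored events contribute S(t). Wild type may need only one component.

4. Plot each fit over its Kaplan–Meier curve and look for systematic departures, particularly at long times.

5. Subtract the bleaching rate from the fitted slow rate, then take the reciprocal to get the residence time. If those rates are nearly equal, the difference will be unreliable, and you should repeat the recordings with dimmer light.

6. Bootstrap over ribosomes for 95% intervals, and check that the three days agree.

You can then report the corrected lifetime and slow fraction at 1 mM GTP beside the wild-type values.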